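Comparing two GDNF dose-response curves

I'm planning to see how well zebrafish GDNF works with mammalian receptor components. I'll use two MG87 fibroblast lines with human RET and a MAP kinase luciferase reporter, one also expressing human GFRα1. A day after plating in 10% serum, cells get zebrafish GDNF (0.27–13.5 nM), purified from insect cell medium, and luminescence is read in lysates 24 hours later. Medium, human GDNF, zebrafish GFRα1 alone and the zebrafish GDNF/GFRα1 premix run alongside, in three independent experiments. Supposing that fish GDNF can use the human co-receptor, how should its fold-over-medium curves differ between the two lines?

The line expressing both RET and human GFRα1 should show a dose-dependent rise above medium, possibly levelling off at the higher concentrations. The RET-only line should stay close to 1-fold across the range. The height and midpoint of the rising curve can't be predicted, because fish GDNF could use the human co-receptor with a different potency from human GDNF.

The difference arises because GDNF does not activate RET efficiently on its own. It binds GFRα1, and that complex brings two RET molecules together, switching on the kinase and the MAP kinase pathway. With no zebrafish co-receptor added, only the line carrying human GFRα1 can assemble this complex.

Many fibroblast receptors feed into MAP kinase, so you might wonder whether the protein, or something carried over from the insect medium, could raise luciferase without RET. To mimic your predicted result, however, it would have to act selectively on the GFRα1 line. Both lines share the MG87 background, so a stray growth factor should lift both curves, and you would see that in the RET-only cells. Serum stimulation is also present in each line's medium baseline. A response confined to the GFRα1 line can therefore reasonably be read as signalling through human GFRα1 and RET.

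Human GDNF should give the same split between the lines and provide your benchmark for potency. Zebrafish GFRα1 alone should leave both near baseline. The premix should activate even the RET-only line, provided the fish complex can engage human RET, which would confirm that this line responds once a co-receptor is supplied.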